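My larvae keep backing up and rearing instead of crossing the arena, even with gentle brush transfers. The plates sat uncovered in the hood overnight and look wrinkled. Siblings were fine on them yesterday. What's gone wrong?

Your plates have almost certainly dried out overnight. Larvae rear and back away on dry agar, and the wrinkling fits.

Pour fresh ones at your usual concentration, let them set for about 30 minutes and use them at room temperature, moist but without puddles. Rinse the larvae, transfer them with a damp brush and allow a minute to settle. Wetting the old plates will do for practice, but won't reliably restore the surface for measurements.

To confirm, try five larvae on a fresh plate and five on an old one. If both groups struggle, dim the lights, block any draught and check that the lamp isn't warming the surface above about 25 °C. Store spare plates lidded, inverted and bagged at 4 °C.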